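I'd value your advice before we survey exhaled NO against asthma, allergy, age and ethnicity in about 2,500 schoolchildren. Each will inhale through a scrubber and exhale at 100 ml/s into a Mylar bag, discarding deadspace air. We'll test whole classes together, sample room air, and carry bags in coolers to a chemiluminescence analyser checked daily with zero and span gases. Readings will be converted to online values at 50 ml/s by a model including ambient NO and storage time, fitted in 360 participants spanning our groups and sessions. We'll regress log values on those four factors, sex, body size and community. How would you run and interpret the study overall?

The main question is whether converting bag readings could manufacture group differences. That would require conversion errors that track asthma, allergy, age or ethnicity. Classes tested together share room air and storage time, which largely protects comparisons between classmates, although age and ethnicity may cluster by session. Scrubbing limits ambient contamination, NO is reasonably stable in cooled Mylar over hours, and the 360 paired measurements cover the relevant groups and conditions. Residual bias of roughly a few percent could blur a very small contrast, but would hardly explain the tens of percent expected with allergy or allergic asthma.

Flow is a related concern, since the relation between 100 and 50 ml/s depends on airway and alveolar contributions. However, airway NO dominates at both flows in most children, so the readings should track closely. Predicted values may compress the extremes somewhat, which matters more for classifying individuals than for comparing groups.

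The study can run as planned. Exhalation should be against enough resistance to close the soft palate, with storage times logged and recent steroid use, colds, food and exercise recorded. Checking conversion residuals by group, and repeating the regression on unconverted readings with ambient NO and storage as covariates, will document the conversion's influence. Report adjusted geometric mean ratios, with intervals allowing for class clustering and calibration uncertainty. The likeliest result is higher NO with allergy, asthma and increasing age. These and any ethnic differences can be read as real cross-sectional associations, without implying causes or diagnostic cutoffs.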